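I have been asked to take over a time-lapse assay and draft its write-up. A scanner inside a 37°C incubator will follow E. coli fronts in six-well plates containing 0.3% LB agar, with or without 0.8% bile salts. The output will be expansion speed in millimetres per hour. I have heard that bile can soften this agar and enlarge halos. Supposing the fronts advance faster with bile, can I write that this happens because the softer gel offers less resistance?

No, the scans would not justify that sentence. Bile at this dose can soften the agar and widen halos, but reduced resistance is only one candidate for the link. Bile might also wet the surface or alter swimming. A front speed is halo size followed through time, so it carries the same ambiguity.

I need to measure the gel itself. I will fill sterile wells with each medium, warm them to 37°C and compare how deeply identical beads settle over a set time. If the bile wells are softer, I will try extra agar until bead depths match, never using front speed to pick the recipe. Then I will scan control, unadjusted and matched wells together.

Should the faster advance disappear with matching, I can call softening the likely cause. Before crediting the cells instead, I would need growth rates and broth films of speed and motile fraction in both conditions.

For now, I will draft any such result as "fronts expanded faster with bile" and leave out the "because".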